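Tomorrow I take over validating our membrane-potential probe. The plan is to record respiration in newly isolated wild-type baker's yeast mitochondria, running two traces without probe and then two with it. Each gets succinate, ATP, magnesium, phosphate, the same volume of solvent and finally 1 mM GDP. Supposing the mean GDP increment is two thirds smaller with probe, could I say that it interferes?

I needn't blame the solvent, because all four traces receive it. But one average would contain the very first measurement, and the other wouldn't. A short-lived starting state can dominate a small group's mean and pass for a difference between conditions.

With this preparation, GDP can give about 2.3-fold stimulation once, then about 1.25-fold for hours. That makes the first increment five times the rest, enough to produce the entire supposed deficit. I could end up rejecting a harmless probe, and alternating wouldn't rescue me.

I'll designate the first GDP trace as a separate, untreated record. Some 15–30 minutes on, I'll begin solvent-only traces and continue until two successive increments over baseline agree within our normal scatter. Then I'll balance runs with and without probe. I'll call it interference only if the deficit appears among those runs and a closing solvent trace still sits on the plateau.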